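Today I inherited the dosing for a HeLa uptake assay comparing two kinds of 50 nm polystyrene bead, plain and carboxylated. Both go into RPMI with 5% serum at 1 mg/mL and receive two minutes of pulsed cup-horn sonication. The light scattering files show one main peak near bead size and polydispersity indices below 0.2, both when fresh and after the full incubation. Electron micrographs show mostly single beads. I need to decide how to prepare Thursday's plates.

These size readings come from fluctuations in light scattered by diffusing beads, and clusters scatter so strongly that they readily show up. Sonication can create such clusters when aminated polystyrene is in serum-containing medium, and with that surface I would check a vortex-only aliquot.

My beads are plain and carboxylated, though. Both tolerate this treatment, and the sizing and micrographs agree that they are well dispersed. I'll keep the shared sonication step, take the routine size reading on Thursday and dose the plates as written.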